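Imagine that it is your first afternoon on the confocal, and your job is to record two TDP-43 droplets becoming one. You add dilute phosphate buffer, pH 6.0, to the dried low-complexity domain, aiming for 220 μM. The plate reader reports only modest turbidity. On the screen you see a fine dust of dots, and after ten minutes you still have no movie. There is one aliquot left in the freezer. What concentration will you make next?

The cloudiness of a sample depends on how its material is divided up. A lot of protein in very small droplets may scatter little light, so your reading cannot tell you that you have barely crossed saturation.

Many of you will want to go higher, because the lever rule promises more dense phase. But it promises only an equilibrium volume. This domain is sticky, and when dissolved at high concentration it can get stuck as tiny droplets before you reach the microscope. More protein can mean smaller droplets, less fusion and a clearer tube.

So go down. With one attempt in 10 mM phosphate at this pH, choose about 40 μM. When you have more material, or a different salt, pH, construct or preparation, find the lowest concentration that makes droplets and keep doubling. Expect the useful range to be narrow.

Keep that first tube, too. Add an equal volume of the same buffer and watch for a few minutes. It may turn cloudier as its droplets enlarge, although you may have to dilute again before they fuse.

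When you compare samples, bring them to the same final pH, since leftover purification acid comes in with the powder. Look at them at equal times after dissolving. Then ask how big the droplets are and what share of contacts end in a merger. Those two things decide the winner.

If your question permits additives, 20 ng/μL yeast RNA may restore fusion at around 100 μM protein without much changing the turbidity.

Were the dots aggregates? Don't assume so. See whether they respond to dilution, track thioflavin T, and film before its signal climbs.

One proposal is that overly strong helix contacts halt growth. That is unproven, pH drift could contribute, and the evidence behind these concentrations is slim. Confirm the window with your own pH-matched series.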